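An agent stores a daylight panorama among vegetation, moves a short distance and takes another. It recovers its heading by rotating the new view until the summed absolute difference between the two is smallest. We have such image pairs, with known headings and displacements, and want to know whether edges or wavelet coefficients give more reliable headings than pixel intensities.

Let sky have intensity S and terrain roughly T. At rotation θ, suppose N(θ) pixels pair sky with terrain. Uniform sky paired with itself cancels, leaving

D(θ) ≈ N(θ)|S − T| + R(θ),

where R sums differences within terrain. Bright sky makes the first term dominant, so minimising D should mainly align silhouettes, whose nearest parts shift most with displacement. Edges and wavelet details already map uniform sky to zero, so beating raw greyscale may reflect only that.

Setting S = 0 changes the weight to T, a reduction whenever T < S/2. Check this in your images. Then mask the sky, sparing bright ground, and zero it in both views. At 1°/px, this can move pixels from about last to level with edges and above wavelets.

Compare everything, including raw greyscale, at 0.5, 1, 2 and 4°/px, finding the displacement where 10% of headings err by over 22.5°. Credit only encodings that beat the adjusted pixels. Expect any wavelet advantage from fine detail at high resolution, which smoothing erases. These rankings have narrow support, so remeasure them in your habitat.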